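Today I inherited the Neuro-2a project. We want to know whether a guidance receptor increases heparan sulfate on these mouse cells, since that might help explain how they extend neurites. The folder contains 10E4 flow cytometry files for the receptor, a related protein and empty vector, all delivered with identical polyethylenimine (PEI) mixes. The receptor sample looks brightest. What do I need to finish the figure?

Repeat the comparison using delivery that leaves heparan sulfate alone. I'll try Lipofectamine, accepting it only if empty-vector cells stain like untreated ones. Identical PEI mixes don't reassure me, because PEI promotes proteoglycan internalization and my brightest sample may simply have lost the least. I'll run PEI again beside the lipid and check that similar amounts of receptor reach the surface. If the receptor lifts staining past untreated cells both ways, I can argue for higher resting levels. If it only restores what PEI removed, I'll describe apparent protection from that reagent.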